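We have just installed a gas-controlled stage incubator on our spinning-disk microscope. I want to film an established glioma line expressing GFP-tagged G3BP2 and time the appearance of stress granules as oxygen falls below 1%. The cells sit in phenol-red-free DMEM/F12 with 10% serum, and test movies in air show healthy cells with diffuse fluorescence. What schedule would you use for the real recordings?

Each spot in such a movie appears when tagged protein condenses in a cell responding to both the gas and the liquid around it. Your imaging medium normally includes about 0.5 mM sodium pyruvate, which can suppress that response to hypoxia. You could therefore record hours of diffuse signal with the stage working perfectly.

Wash the cells into pyruvate-free, phenol-red-free, high-glucose DMEM with glutamine and 10% serum an hour before lowering the oxygen. Halve the volume just before gassing, keep 5% CO2, and confirm that oxygen drops below 1%. Image every few minutes for two hours with the lid closed. Film an identically treated normoxic dish to catch granules caused by illumination or the medium change. At the end, fix immediately and confirm that the spots also contain TIAR.

Evidence for this inhibition is still sparse. Before collecting onset times, record your original medium, the pyruvate-free medium and a 1 mM pyruvate add-back, with and without hypoxia. State the pyruvate concentration beside any timing you report.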